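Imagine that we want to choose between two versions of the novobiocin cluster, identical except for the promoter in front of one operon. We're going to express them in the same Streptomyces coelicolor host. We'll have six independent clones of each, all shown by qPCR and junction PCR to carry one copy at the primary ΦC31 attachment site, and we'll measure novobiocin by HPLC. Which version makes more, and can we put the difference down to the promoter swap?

Start by asking what differs between the strains you're comparing.

There is a similar experiment in which that question causes real trouble. You add a cluster to an organism that already has one, see more product than the parent makes, and announce that two copies are better than one. But you've also put a cluster somewhere new, and that copy alone might have given you the whole increase. Whether it does has varied between labs and strains, so anyone making that claim needs to test the integrated copy in their own strain with the native cluster removed.

Now look at our clones. How many copies do they have? They all have one. Where is it? It's at the same site, in the same host. Whatever that location does for production, both versions are being judged there. The thing we've varied is the promoter, so the ordinary two-group comparison answers our question.

Here's how we run it. Prepare seed cultures of all twelve clones in the same way. Inoculate replicate flasks from one batch of medium, randomize their places on the shaker, and harvest at the same time. Extract them alike, and turn the peak areas into concentrations with a novobiocin standard curve.

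Next, average the flasks for each clone. The clone is our independent unit, so we end up with six numbers for version A and six for version B. Plot all twelve. Subtract the mean of A from the mean of B. For the standard error of that difference, divide each group's sample variance by six, add the two, and take the square root. Use Welch's t procedure to get a 95 percent confidence interval.

If the interval includes zero, report that the experiment hasn't distinguished the versions. If it excludes zero, take the higher producer forward and attribute its advantage in this system to the promoter swap.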